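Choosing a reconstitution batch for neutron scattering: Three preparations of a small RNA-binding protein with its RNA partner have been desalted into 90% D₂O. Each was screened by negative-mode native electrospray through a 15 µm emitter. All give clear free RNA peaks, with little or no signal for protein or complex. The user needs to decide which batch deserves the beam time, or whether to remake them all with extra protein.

The telling detail is that negative ions were sprayed from D₂O through wide emitters. These conditions can obliterate protein signals yet preserve RNA, apparently through sodium adduction, even after desalting. Extremely acidic proteins may escape, but moderately acidic ones remain vulnerable. Adding protein could therefore spoil a good batch.

1. Before ranking anything, exchange an aliquot of each batch into H₂O. Match concentration and emitter size, and acquire replicates of both solvents in both polarities without retuning.
2. Calculate the H₂O-to-D₂O ratio of signal-to-noise for each component's strongest peak. Suspect suppression if the protein's ratio is far higher in negative mode and its sodium adducts multiply, at spacings near 21/z or 22/z.
3. Rescreen the deuterated stocks with 1 µm emitters and ammonium acetate, expecting incomplete recovery. In-source activation also helps but may dismantle the complex.
4. Choose using evidence of intact complex and independently measured composition, such as quantitative NMR, since H₂O spectra can underrepresent RNA.

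The effect has been characterized for few analytes, so apply no numerical correction.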